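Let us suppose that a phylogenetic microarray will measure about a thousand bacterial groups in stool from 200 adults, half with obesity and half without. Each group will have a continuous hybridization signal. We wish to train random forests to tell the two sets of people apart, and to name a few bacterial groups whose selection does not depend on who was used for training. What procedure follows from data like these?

Gut communities vary greatly between people, and the signals outnumber the participants, so some bacterial groups will separate any one training set by luck. We therefore make ten 80/20 splits and look for agreement.

Each forest adds randomness by sampling people and features. We therefore grow 20 forests per split and score each feature as follows:

mean importance = (sum of its importances in the 20 forests) / 20.

Sorted downward, these scores typically fall steeply and then trail off. We keep the features above the knee, which can be located as the point farthest below the line joining the curve's ends.

The consensus is the intersection of the ten lists. One miss eliminates a feature, so the choice of score can matter greatly. That choice rests on observation. In shotgun gut cohorts of up to a few hundred cases and controls, the theoretically attractive SHAP gives a smaller intersection than Gini importance, and sometimes an empty one, without a significant difference in AUC. Why it does so is an open question, and more survivors need not mean truer markers. We thus begin with Gini, the weighted decrease in node impurity credited to each feature.

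Removing features changes the forests, so we refit and cut for up to five rounds, recording the lists and median AUC. From the round with the best median, we take the features retained in all ten splits, in at least eight and in at least one. Pruning taxa can cost accuracy, so we also compare with the full model. Should very few remain, we fit a forest to those dropped since round one, and try an earlier list if it still predicts held-out samples well.

Finally, arrays lie outside the shotgun evidence, which itself differs from lab to lab. We therefore derive both scores from the first-round forests and compare intersections at their own knees and at a matched list size. We also verify that Gini's additions do not merely reflect its preference for features with many distinct values. Unless these tests overturn the choice, we name the bacterial groups in the Gini consensus.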